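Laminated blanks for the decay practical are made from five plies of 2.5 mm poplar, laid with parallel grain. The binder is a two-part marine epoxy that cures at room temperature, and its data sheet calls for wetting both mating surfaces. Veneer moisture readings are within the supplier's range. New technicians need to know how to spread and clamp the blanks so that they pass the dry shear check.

The customary approach is to coat both mating faces, which can cause severe delamination when poplar is hot-pressed with citric acid as its only binder. Those joints need one treated face against untreated wood. Our blanks use epoxy, which hardens into an adhesive layer of its own, so the customary approach is correct.

1. Put on gloves, ventilate the bench and remove dust from the veneers, because loose particles weaken the joint.
2. Mix resin and hardener at the stated ratio, since a wrong proportion prevents full cure.
3. Wet both faces of every joint. Porous wood absorbs resin, and this helps leave enough at the interface.
4. Add thickened epoxy if the supplier specifies it, so that small gaps are filled.
5. Close the stack within the working time and clamp just enough for a little squeeze-out. Excess pressure starves the joint.
6. Allow the full curing time before sawing, because early cutting can disturb the bond.
7. Examine the edges and measure dry shear, which can reveal poor mixing or missed patches.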